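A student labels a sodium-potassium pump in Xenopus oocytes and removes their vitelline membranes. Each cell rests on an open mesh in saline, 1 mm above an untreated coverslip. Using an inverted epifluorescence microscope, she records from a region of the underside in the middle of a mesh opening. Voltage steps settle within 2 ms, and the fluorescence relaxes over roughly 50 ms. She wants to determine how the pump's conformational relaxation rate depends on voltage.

Question 1: When can the bottom of an oocyte fail to follow a well-recorded voltage step?

Answer: This happens when bare membrane presses onto glass, as it can during TIRF imaging. A gap only nanometres high has a large resistance, which delays local charging. Such recordings need a conducting cushion, such as high-molecular-weight polyethylenimine, to keep saline beneath the cell.

Question 2: Does this student need to treat her coverslip?

Answer: She does not. The mesh holds the cell a millimetre above it, and the observed region faces bulk solution through an opening. Neither peeling the oocyte nor viewing it from below creates a resistive gap by itself, so this region charges along with the rest of the exposed surface.

Question 3: How should she obtain the rates?

Answer: She should follow the standard procedure of subtracting baseline drift, averaging repeats and fitting an exponential from the moment the voltage has settled. She can then plot k = 1/τ against measured voltage. A 50 ms relaxation is comfortably slower than her clamp and can be read as pump kinetics.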